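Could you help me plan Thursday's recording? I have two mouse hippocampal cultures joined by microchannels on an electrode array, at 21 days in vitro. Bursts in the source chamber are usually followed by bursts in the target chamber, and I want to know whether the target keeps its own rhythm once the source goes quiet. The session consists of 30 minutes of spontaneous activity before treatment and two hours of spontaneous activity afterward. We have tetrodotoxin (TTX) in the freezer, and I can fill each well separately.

The usual choice is TTX in the source chamber, and its flaw is that it can seep into the channels and stop the axons there from firing. That matters when you stimulate those axons to evoke target responses. In that experiment, you would block source synapses with CPP and CNQX, 50 µM each, which spare conduction.

Your session contains only spontaneous activity, so nothing depends on those axons staying excitable. Go ahead with TTX.

1. Record your baseline in both chambers.
2. Add 1 µM TTX to the source, keeping the target's fluid surface about 2 mm higher so that flow opposes drug entry.
3. Exclude the first 20 minutes after handling, and confirm that the source electrodes are silent.
4. Compare target firing rates and burst intervals with baseline, treating large and small bursts separately.
5. Run a sham medium exchange to see what handling alone does.

Target firing can remain stable for a few hours under these conditions. If bursting continues, the target can generate it without spikes from the source.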